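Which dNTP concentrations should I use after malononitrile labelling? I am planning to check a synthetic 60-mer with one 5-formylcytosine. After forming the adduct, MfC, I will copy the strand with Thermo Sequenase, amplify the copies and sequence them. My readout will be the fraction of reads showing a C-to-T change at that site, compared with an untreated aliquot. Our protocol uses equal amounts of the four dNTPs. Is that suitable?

Yes, equal dNTPs suit this assay.

The concentrations become an issue when you read primer extension or dideoxy ladders across MfC. At pH 7.0, Thermo Sequenase can put either A or G opposite the adduct, and it pauses after A, leaving short products that look like termination bands. For that work, 37.5 µM dATP with 150 µM dGTP gives a cleaner ladder.

You are counting C-to-T changes, however, and each of those begins with an A inserted opposite MfC. Amplification turns that event into a T at the original position. A copy that receives G comes out as C, just as it would from unmodified cytosine. Pushing the enzyme towards G would therefore remove some of the very signal you want to count.

Take the treated and untreated aliquots through identical copying, amplification and sequencing steps. For each, divide the T reads at the site by the sum of C and T reads, and use the untreated value as your background. Go ahead with the mix in your protocol.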